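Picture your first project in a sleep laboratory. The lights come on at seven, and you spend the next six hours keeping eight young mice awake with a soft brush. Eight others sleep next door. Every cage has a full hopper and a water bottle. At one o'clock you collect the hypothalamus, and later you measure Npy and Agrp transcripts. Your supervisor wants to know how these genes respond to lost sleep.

You may also be measuring hunger. Despite that hopper, such mice can lose about 5% of their weight. Laboratories disagree, with intake staying flat or more than doubling, so check yours first. Measure food eaten, and compare each mouse's weight with its one o'clock average from two baseline days.

If weight falls, pair-feeding is insufficient, because equal meals can leave unequal deficits. Add fasted mice allowed to sleep, or supplement during deprivation. Whatever fasting reproduces may be metabolic.

If intake rises, match it or remove both groups' food. Keep weighing, because mice eating extra can still run a deficit.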